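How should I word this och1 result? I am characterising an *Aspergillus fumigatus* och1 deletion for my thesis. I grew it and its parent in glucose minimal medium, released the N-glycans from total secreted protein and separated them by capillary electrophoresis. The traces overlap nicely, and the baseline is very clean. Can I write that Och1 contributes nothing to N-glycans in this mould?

Best answer: That sentence would mistake an unused pathway for an inactive enzyme. Wild-type *A. fumigatus* makes detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium, so your mutant had nothing visible to lose. Regrow both strains in both media for three days at 37 °C. Handle background by using one broth batch and processing an uninoculated blank. Add a complemented strain expressing och1 from the constitutive *gpdA* promoter. If it alone shows extra peaks, the enzyme works and your conditions probably fail to induce it. The evidence covers one strain background, so check yours.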